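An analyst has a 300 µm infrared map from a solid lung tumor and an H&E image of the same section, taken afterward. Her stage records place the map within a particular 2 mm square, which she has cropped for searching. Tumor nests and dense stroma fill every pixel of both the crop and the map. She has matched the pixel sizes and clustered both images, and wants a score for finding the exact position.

Each pixel's composition determines both its spectrum and its staining. At the correct offset, spectral label i should therefore help predict stain label j. At unrelated offsets, their joint frequency p(i,j) should lie nearer the product p(i)p(j). Averaging the log ratio gives mutual information:

MI = Σ p(i,j)·log[p(i,j)/(p(i)p(j))].

Nothing in this sum knows what a label means. On a whole slide, tissue consistently overlying glass counts as agreement and can draw the match toward background. That situation calls for restricted mutual information, which adds m·log(1−α) + b·log(1 + αm/b). Here m and b are the fractions that are background in exactly one image and in both, and α is typically 0.25.

In her case, tissue fills both the map and the entire search area. Thus m = 0 at every offset, eliminating the first addition, and b = 0, making the second zero by definition. Ordinary MI is the right score.

She should compute it at every offset within the crop, take the maximum, and confirm that the tumor nests align and that the position holds with different cluster counts.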